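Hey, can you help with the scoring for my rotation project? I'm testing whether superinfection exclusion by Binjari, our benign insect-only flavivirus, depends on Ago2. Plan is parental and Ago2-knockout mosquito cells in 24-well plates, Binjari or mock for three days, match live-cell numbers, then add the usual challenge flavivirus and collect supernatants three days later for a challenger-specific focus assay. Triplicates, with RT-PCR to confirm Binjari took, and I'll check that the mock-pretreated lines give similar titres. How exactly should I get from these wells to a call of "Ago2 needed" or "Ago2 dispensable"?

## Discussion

The natural score for each line is the mean log10 challenger titre after mock treatment minus that after Binjari. The parental score minus the knockout score then estimates the contribution of Ago2, tested as the interaction between genotype and pretreatment. Triplicate wells describe technical scatter, so the confidence interval should come from about three independent runs.

The specific focus assay excludes counting Binjari as challenger, similar mock titres exclude a large baseline difference, and matching live cells handles simple cell loss. None of these shows that three days of Binjari leaves the two lines in the same state.

That matters because Ago2 is likely to restrain Binjari itself. Knockout cells may carry much more of it and become sick, while still counting as live at challenge, or die over the following three days. They could then yield little challenger through damage or heavier competition, even if the normal exclusion mechanism had been lost. A positive RT-PCR would miss this, as would the healthy mock wells. A false call of dispensable is thus a real risk, although its size is uncertain.

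Two additions would make the score interpretable. Binjari should be measured by quantitative RT-PCR, with a reduced knockout inoculum if needed to compare similar loads, and cell health should be followed through harvest in parallel wells given Binjari alone.

With a margin fixed beforehand, such as half a log, and clear exclusion in parental cells, the call is "Ago2 needed" if exclusion falls by confidently more than that margin in the knockout, or partly needed if some remains. The call is "Ago2 dispensable" only if the interval rules out that much loss, with comparable Binjari loads and healthy cells. Exclusion that persists in overloaded or deteriorating knockouts should be scored as unresolved.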